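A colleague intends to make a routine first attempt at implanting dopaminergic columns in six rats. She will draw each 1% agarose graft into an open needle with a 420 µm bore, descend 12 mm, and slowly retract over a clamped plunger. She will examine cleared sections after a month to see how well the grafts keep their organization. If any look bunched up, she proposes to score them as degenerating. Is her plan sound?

Agarose grafts delivered into rat brain by open needle are occasionally compressed from the moment of placement, as limited qualitative histology shows. Bunching at one month therefore would not establish degeneration, and slow retraction is no assurance against it. Sheathed grafts keep their organization, though that histology is sparse and uncontrolled. For all six rats, she should cover the needle with heat-sealed tubing, its seal trimmed and slit three times, pull the tubing upward to break it at depth, and remove needle and tubing over the clamped plunger.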